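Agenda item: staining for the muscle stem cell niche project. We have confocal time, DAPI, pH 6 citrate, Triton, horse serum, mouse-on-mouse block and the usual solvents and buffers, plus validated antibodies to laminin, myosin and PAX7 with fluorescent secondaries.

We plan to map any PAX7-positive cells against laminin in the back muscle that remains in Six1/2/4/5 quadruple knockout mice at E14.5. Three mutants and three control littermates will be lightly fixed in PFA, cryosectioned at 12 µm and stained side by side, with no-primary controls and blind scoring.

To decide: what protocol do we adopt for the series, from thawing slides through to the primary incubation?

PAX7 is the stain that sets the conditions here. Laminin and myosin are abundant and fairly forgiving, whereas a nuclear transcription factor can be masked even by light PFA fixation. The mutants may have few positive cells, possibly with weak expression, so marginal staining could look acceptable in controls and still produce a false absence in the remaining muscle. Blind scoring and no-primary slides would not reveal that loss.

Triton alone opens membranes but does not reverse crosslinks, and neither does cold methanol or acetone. But is reversing crosslinks enough for a cell with little PAX7? SIX proteins regulate myogenic genes, so such cells are plausible here, and chemistry alone cannot tell me which treatment will reveal them. There is thin experimental evidence that citrate can leave these mutants blank while cold acetone uncovers a small population, for unknown reasons. Whether acetone should replace or follow citrate is unsettled, and only mutant muscle can decide that.

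I would thaw and air-dry three adjacent mutant sections for 30 minutes and rehydrate in PBS. One gets pH 6 citrate at 95 °C for 15 minutes and cools for 20. Another gets the empirical acetone treatment, 10 minutes at −20 °C and 10 minutes of air-drying. The third gets citrate and then acetone. Follow with mouse-on-mouse block, an hour in 5% horse serum with 0.5% Triton, and primaries overnight at 4 °C, with a no-primary control for each treatment. For all six embryos, we adopt whichever gives the clearest specific nuclear PAX7 within the myosin-positive remnant.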